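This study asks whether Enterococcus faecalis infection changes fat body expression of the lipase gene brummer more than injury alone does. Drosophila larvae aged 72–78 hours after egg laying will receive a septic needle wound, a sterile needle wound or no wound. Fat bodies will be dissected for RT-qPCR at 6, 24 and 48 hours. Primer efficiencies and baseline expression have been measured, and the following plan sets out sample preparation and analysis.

Preparation. All wounds will be made under mineral oil. In PBS, internal pressure regularly drives gut and fat body through the opening, wasting animals and damaging our target tissue. Rinsed larvae in the septic arm will first be dipped in bacteria at OD600 10. Each arm will enter its own 50 µL oil pool on eight parafilm sheets. We will puncture abdominal segment 7 or 8 laterally with a tungsten tip of about 1 µm. All three arms will remain in oil on ice for ten minutes, then move to fresh food.

Pilot. The benefit of oil has not been quantified, so protrusions after chilling and survival the following day will determine starting numbers. Frequent extrusion will prompt checks of oil coverage, then needle depth.

Eligibility. Animals with extruded tissue will be discarded. Wounded larvae must show a melanized clot at sampling.

Comparisons. We will confirm infection by host-normalized 16S rRNA against uninfected larvae. At each time, septic versus sterile will estimate the infection effect, and sterile versus unwounded the injury effect.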